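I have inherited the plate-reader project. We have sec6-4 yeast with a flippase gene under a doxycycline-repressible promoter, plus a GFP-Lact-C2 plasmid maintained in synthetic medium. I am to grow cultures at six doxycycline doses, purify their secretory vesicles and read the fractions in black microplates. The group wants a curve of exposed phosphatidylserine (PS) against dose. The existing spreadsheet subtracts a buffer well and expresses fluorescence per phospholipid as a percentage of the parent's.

What would zero look like on this curve? A buffer well cannot tell me, because vesicles give a probe signal even without PS. In synthetic medium, that might be two-thirds of the parental value. My curve could level off there and suggest a large resistant pool when exposed PS has actually gone. Changing the instrument does not remove signal that travels with the vesicles.

So I need sec6-4 cho1Δ, which cannot make PS, expressing our probe in every run. I will grow it beside the parent and the dose series, all with 1 mM ethanolamine, since it needs the supplement. Rich medium should lower the background, provided the plasmid is retained and the cells survive the shift. Whichever medium I choose, every culture gets it. The two-thirds estimate is too thinly supported to replace this control.

After two hours at 37 °C, I will lyse spheroplasts, clear at 13,000g, pellet at 100,000g and float the membranes through 15–30% Nycodenz. I will include 0.1 M NaCl to limit sticking, though background can persist despite salt.

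Each fraction gets a fluorescence reading at fixed gain and a phospholipid phosphate assay. I need a clean lipid peak that coincides with Pma1 and is missing from unshifted cells. Then I can take fluorescence per phospholipid from that peak and its neighbours.

The spreadsheet formula becomes (r − b) / (1 − b), where r is the treated sample and b is cho1Δ, each divided by the parent. I will calculate it for each independent preparation, plot the enlarged uncertainty and test each dose against both controls. Reaching b means no detectable exposure. If the controls overlap, I have no usable curve.

I should state that constant background and linearity are untested assumptions. Before blaming reduced flipping, I also need total vesicle PS to check the supply.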